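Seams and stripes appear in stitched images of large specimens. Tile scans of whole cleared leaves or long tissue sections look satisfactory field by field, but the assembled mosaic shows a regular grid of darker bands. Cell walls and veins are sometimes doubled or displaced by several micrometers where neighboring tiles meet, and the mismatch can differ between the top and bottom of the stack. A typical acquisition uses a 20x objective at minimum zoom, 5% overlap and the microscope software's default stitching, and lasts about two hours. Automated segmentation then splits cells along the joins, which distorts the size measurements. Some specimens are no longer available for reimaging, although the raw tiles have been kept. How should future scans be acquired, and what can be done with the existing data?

The dark grid comes from uneven illumination and detection at minimum zoom. Doubling usually reflects too little overlap for reliable registration, compounded by edge distortion, while depth-dependent mismatch suggests specimen drift or settling.

For future scans:

1. Zoom to about 1.3 to 1.5 and use 15% overlap, which excludes the poorest edges and gives more shared detail.
2. Equilibrate specimens overnight in mounting medium, support and seal the coverslip, and allow 30 minutes on the stage. Reimage the first tile afterward to check drift.
3. Record a uniform dye solution with the same optics for flat-field correction.
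4. Have stage calibration and scan rotation checked if every join has the same offset.

Much of the existing data should be recoverable, working on copies of the raw tiles:

1. Correct shading per channel with BaSiC in Fiji, which estimates it from the tiles themselves.
2. Restitch in 3D with BigStitcher, starting from stage positions. Try translation first, then affine or nonrigid refinement where mismatch varies with depth.
3. Inspect joins at several depths before blending, which can disguise misalignment.
4. Where doubling persists, segment individual tiles, discard cells touching their edges and remove duplicates. This preferentially loses large cells, so use an unbiased counting frame or size-dependent weighting.

Finally, map cell area across each specimen. Any remaining grid pattern means that the joins are still affecting the measurements.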